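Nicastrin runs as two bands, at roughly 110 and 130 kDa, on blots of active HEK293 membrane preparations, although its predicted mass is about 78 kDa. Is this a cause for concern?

No, that is the normal pattern. The 78 kDa prediction covers only the polypeptide, and nicastrin has about 16 potential N-glycosylation sites. The 110 kDa band is the immature, high-mannose form, found mainly in the ER. The 130 kDa band is the mature form, whose glycans were processed in the Golgi after assembly into γ-secretase.

Since your membranes are active, you can carry on. When comparing preparations, use the upper band together with presenilin fragments, as these track active enzyme better than total nicastrin does. A strong lower band is especially common with nicastrin overexpression, because the other subunits become limiting.

If you need to confirm the assignment for a figure:

1. Denature three aliquots of 10 to 20 µg membrane protein, keeping one as an untreated control.
2. Digest the second with Endo H for an hour at 37 °C. The lower band should fall to around the polypeptide mass, while the upper shifts only partly because some of its glycans are resistant.
3. Digest the third with PNGase F, adding NP-40 first because SDS inhibits the enzyme. Both bands should collapse to roughly 70 to 80 kDa.

A 7.5% gel separates these forms nicely.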